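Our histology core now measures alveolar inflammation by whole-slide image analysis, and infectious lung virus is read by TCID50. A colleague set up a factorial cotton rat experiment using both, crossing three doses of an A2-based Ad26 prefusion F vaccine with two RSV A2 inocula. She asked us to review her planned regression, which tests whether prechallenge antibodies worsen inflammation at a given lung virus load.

Matched lung protection is nearly all-or-none with this vaccine, so antibodies and infectious virus will rarely coincide, whichever culture assay is used. Her regression needs that overlap. The higher inoculum will mostly contribute background inflammation. She should replace the inoculum factor with one challenge, 10⁵ pfu of RSV B Wash 18537, and also move most animals to 2×10⁵ to 6×10⁵ particles, since stronger vaccination protects across subgroups. That range has narrow support, so a pilot should confirm about three quarters seroconversion. She can then examine seropositive, infected animals as their own subgroup.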